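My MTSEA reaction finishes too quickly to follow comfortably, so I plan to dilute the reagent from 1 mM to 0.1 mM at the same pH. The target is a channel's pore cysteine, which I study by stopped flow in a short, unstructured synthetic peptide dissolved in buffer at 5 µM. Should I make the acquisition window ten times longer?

Yes, multiply your time constant by ten and record for four to five of the new time constants. The reagent remains in twentyfold excess, so τ = 1/(kC) applies.

In an intact channel, millimolar reagent can nearly saturate modification, apparently because the cysteine is exposed only by a slow conformational change. Tenfold dilution may then slow it just twofold, and you would need to fit τ against 1/C with a free intercept. Your unstructured peptide has no pore to hold reagent or conceal the thiol, so ordinary scaling is right.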